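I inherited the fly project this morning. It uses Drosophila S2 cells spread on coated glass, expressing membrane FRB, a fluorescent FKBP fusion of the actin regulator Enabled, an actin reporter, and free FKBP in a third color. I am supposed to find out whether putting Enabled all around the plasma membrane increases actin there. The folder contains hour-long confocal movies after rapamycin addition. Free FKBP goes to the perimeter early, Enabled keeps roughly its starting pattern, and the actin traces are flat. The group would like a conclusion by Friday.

Flat traces can come from a protein that arrives and does nothing, or from one that never arrives. These look like the second kind. Free FKBP vouches for the drug and anchor, but rapamycin only catches what diffuses within reach. If actin is holding Enabled, calling it inactive would be wrong, and a day of rapamycin would risk sick cells.

I need to take actin apart briefly and catch Enabled while it is loose. After a baseline, I will add latrunculin A at 500 nM and rapamycin at 1 µM together. I will take a frame at least every minute, allowing about 15–20 minutes. My cue to wash is Enabled at the perimeter plus micron-sized actin nodes, which may persist for only a few minutes.

The wash medium must be ready beforehand, with 1 µM rapamycin and no latrunculin. For fly cells, warm means their usual 25 °C. I will make three exchanges within about three minutes, leave the last one on, and image immediately, since filaments may be returning two minutes later. Then I will keep recording for tens of minutes. A second dish gets identical treatment without any rapamycin, to show me ordinary recovery.

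For Enabled and actin, I will calculate the mean in the outer 1 µm over the cytoplasmic mean. I also want both raw curves, because an emptying center could masquerade as edge growth. A real edge gain beyond the control is what would persuade me.

I am borrowing these conditions from thin evidence on one overexpressed formin, DAAM1, so I should first check that my cells lose and regain actin at this dose. If actin disassembles and Enabled stays put, something else may hold it, and latrunculin is unlikely to help. On Friday I can speak only about recovery after depolymerization. Claiming that Enabled does the polymerizing would take more, starting with an assembly-defective mutant.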